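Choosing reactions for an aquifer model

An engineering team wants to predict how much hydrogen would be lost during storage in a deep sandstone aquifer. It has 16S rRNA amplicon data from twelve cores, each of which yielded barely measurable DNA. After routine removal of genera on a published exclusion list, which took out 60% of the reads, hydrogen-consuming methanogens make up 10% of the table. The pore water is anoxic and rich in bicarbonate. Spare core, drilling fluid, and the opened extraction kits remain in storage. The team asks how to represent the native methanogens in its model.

The forecast depends on whether these methanogens are native, which has yet to be shown. Archaea, including methanogens, can turn up in extraction blanks. Exclusion lists derive mainly from bacterial surveys, so archaeal contaminants pass through, and suitable pore water makes them look convincing. Filtering also enlarges their share by 1/(1 − f), where f is the fraction removed. Here the factor is 2.5, so the 10% began as 4%.

Settle their origin first, giving priority to the first three steps.

1. Extract the spare core alongside blanks from the original reagent lots. Include drilling fluid, any field blanks, and no-template controls. Blanks made now only partly reconstruct the original run.

2. Amplify the controls with every primer set used on the cores, and sequence them even if no band appears. A bacteria-specific assay cannot clear a methanogen.

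3. In the unfiltered data, compare each methanogen variant's counts and prevalence between cores and controls at single-nucleotide resolution. Matches to laboratory blanks implicate the laboratory, while matches only to field controls implicate sampling.

4. Before discarding a match, look for neighboring or co-sequenced samples rich in it, since aerosols and barcode errors carry real sequences into blanks. Also revisit excluded reads below about 97% identity to references, which may be misclassified residents.

5. Run SourceTracker with the controls as sources, remembering that its "unknown" fraction can contain unsampled contaminants. Seek confirmation from independent extractions, genomes, or cultures.

6. Classify recurring variants absent from suitable controls as probable residents, and those comparably represented in controls as possible contaminants. Without controls, record their origin as unresolved.

Probable residents support including methanogenesis, although its rate needs separate measurement. Otherwise, run the model with and without that reaction and report both forecasts. The detection may be real, but no abundance cutoff is known to guarantee it.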